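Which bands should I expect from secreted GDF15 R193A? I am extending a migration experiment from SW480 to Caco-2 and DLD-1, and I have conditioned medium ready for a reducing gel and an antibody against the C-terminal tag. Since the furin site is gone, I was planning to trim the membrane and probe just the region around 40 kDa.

Cell lines differ in their proteases, so a mutant that resists cleavage in one can be cut in another. Keep the whole membrane. In Caco-2, expect mature-sized protein around 12–15 kDa alongside precursor around 35–40 kDa. Scan the full precursor for backup motifs, meaning two arginines with two residues between them. Residues 209–212 are a suspect, though unconfirmed. For every line, including DLD-1, run empty-vector, wild-type and mutant media and compare mature signal over mature plus precursor. Unless mature protein is negligible, switch host or construct before attributing migration to the precursor.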